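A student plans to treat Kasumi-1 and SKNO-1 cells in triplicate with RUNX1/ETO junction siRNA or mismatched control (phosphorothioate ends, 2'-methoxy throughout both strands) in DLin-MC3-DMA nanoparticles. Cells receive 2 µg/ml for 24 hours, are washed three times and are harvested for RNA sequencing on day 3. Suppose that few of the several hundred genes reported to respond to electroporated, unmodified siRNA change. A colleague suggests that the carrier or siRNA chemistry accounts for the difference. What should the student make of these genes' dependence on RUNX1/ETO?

RNA sequencing reports dependence on RUNX1/ETO only if the fusion protein actually falls. Genes that are independent of the fusion and genes in cells with no knockdown give the same flat result, and the mismatched control cannot distinguish them. The first question is therefore whether this reagent can silence its target.

Phosphorothioate ends and 2'-methoxy groups at selected positions are well tolerated. Methylating every ribose on both strands is different. Argonaute 2 tolerates the added bulk poorly at certain guide positions, notably 2 and 14, and modification around the passenger cleavage site can hinder activation of the complex. Effective fully modified siRNAs therefore usually place the smaller 2'-fluoro group at sensitive positions. A uniformly methylated duplex is likely to be stable but largely inactive, which is enough to explain the loss of nearly the whole signature.

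The carrier and timing could also limit the response, since leukaemia cells vary in uptake and endosomal release is slower than electroporation. However, 2 µg/ml of siRNA is roughly 140 nM, a generous dose in an effective carrier, and three days should reveal direct targets. Conversely, some reported changes could reflect electroporation stress or off-target effects of unmodified siRNA, but these are unlikely to account for nearly all the responses to depleting a driver transcription factor.

The student should draw no conclusion against these genes' dependence on RUNX1/ETO. The colleague is probably right about the chemistry, in the specific sense that the fusion was never adequately depleted. Fusion transcript should be measured by junction-spanning RT-qPCR and protein by immunoblot. Electroporating the methylated and unmodified duplexes side by side would separate chemistry from delivery. Sequencing is then worth repeating with a partially methylated or mixed 2'-fluoro/2'-methoxy duplex that demonstrably lowers the protein, at which point much of the reported response should reappear.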